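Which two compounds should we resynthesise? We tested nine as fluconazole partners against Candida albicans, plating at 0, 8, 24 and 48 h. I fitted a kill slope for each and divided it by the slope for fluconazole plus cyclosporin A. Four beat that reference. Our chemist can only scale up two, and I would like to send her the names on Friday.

**Best answer:** Those slopes could send her the wrong names. Fast killers, cyclosporin included, can leave survivors that regrow by day three, while an equally fast partner keeps counts down.

Rerun all nine through 72 h, even cultures that look cleared, and plate washed cells on drug-free agar. Choose the two with the largest log₁₀(CFU/ml at 0 h) − log₁₀(CFU/ml at 72 h), looking for at least three logs. Any below detection are tied, so separate them at lower partner doses. Evidence on which partners permit regrowth is limited, so let your own late plates decide.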